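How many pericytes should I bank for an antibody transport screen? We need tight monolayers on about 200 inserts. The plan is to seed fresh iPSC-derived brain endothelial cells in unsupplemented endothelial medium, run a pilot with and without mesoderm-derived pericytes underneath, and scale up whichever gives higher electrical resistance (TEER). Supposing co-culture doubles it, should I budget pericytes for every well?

Fix the pilot before you order cells. Fresh iPSC-derived brain endothelium plated without the ROCK inhibitor Y-27632 peaks at roughly half the TEER it can reach, and fades within days. Pericytes below the filter bring the peak back, most likely by helping the cells recover from replating. With the inhibitor, monocultures stay high for a week and pericytes give no measurable increase. Your supposed doubling could therefore commit you to 200 co-cultures for resistance that one additive supplies.

Seed on collagen IV/fibronectin with 10 µM Y-27632 and wash it out after 24 hours. Then move the co-culture inserts over pericytes, at one per five endothelial cells, keeping everything in endothelial medium. Follow TEER daily for seven days.

Resistance does not tell you whether pericytes alter antibody transcytosis. For that, divide one batch among inhibitor alone, pericytes alone, both and neither, and measure transport of a reference antibody. Use the inhibitor throughout the screen, and bank pericytes for every well only if they make a useful difference in the treated inserts.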